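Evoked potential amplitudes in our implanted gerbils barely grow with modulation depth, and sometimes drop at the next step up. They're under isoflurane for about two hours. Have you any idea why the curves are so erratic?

My best bet is the isoflurane. It strongly suppresses cortical responses, and drifting anesthetic depth over two hours can outweigh the effect of modulation, especially if you present depths in order. The quickest test is to repeat one fully modulated reference every 10 to 15 minutes. If it varies as much as your whole curve does, you have drift or noise.

I'd work through these in order.

1. Stabilize the anesthesia. Look for burst suppression in the raw EEG, use the lowest concentration that maintains adequate anesthesia, often around 1 to 1.5%, and wait 15 minutes after adjustments. Hold temperature at 37 to 38 °C and log breathing rate. Above all, interleave depths randomly so that drift affects them equally.

2. Check that the responses clear the noise. Compare each with an average in which alternate sweeps are inverted. If they are similar in size, the dips are chance, and you need fewer depths with more sweeps. Use a fixed measurement window, or the modulation frequency bin for steady state responses.

3. Check the current range. A carrier near saturation leaves little room for growth, and once the troughs fall below threshold, extra depth may add little. Measure an eABR growth function and modulate around its middle. If you hold peak current fixed, deeper modulation also lowers the mean current, which can produce real drops.

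4. Rule out stimulus artifact, which can add to or cancel a steady state response depending on phase. Alternate polarity and interpolate across the pulses. In terminal experiments, a postmortem recording shows how much artifact survives your analysis.

Record a brief eABR alongside each reference. A stable eABR with a fluctuating later response points to anesthesia, while changes in both suggest temperature or the electrode, so check impedances.

If cortical responses remain erratic, try ketamine with xylazine, subject to your approved protocol. Chronic awake recording is the next option, or the inferior colliculus if a subcortical measure answers your question.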